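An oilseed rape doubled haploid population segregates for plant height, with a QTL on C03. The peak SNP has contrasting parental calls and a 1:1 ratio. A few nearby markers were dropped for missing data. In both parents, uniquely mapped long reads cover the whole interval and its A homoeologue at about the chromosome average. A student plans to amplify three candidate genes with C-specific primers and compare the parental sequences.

**1. When would such a SNP be a misleading basis for this plan?**

It would mislead if one parent had lost the C segment, for example through replacement by its A counterpart. The probe might then report the A copy as an allele and still segregate evenly, although that parent would have no C gene to amplify.

**2. Does that apply to these parents?**

No, and the read coverage settles it. Relative to the chromosome average, replacement would give a depth near zero on C and two on A, while a simple deletion would give zero and one. Here both regions are near one in both parents, so both copies are present. The dropped markers more likely reflect probe mismatches or poor DNA.

**3. What should the student do next?**

The student should proceed as planned, amplifying the three genes with C-specific primers, sequencing them and aligning the parental alleles. Coding and regulatory differences can then be used to rank the candidates. No further search for a lost segment is needed, though showing that a variant affects height will require functional tests.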